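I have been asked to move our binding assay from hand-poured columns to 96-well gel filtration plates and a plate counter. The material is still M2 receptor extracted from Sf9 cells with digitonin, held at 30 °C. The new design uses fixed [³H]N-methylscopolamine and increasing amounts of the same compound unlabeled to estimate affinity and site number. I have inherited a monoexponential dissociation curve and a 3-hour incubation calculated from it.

Changing the format leaves the receptor's kinetics intact. Its binding peaks around 20 minutes, then declines, apparently as sites relax toward lower affinity. My dissociation curve cannot show that, and a 3-hour reading would overstate binding.

I will therefore incubate for about 15 hours, inside the 9-to-21-hour plateau. First I will follow total ligand concentrations below, near, and above 10 nM, sampling repeatedly in the first hour and at 3, 6, 9, 15, and 21 hours. If all settle above zero, I can proceed. If counts keep falling, I will suspect inactivation.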